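Dynamic nuclear polarization is meant to amplify faint magnetic resonance signals with the help of a dissolved radical. Stirring fungal threads into the solution can leave their cell wall signals unimproved, however long they soak. Grinding them in it works, probably by bringing the radical close to tightly packed polymers.

Force also helps in bacterial protein analysis. A brief acid treatment suffices for several species, but *Staphylococcus aureus* yields many more identified peptides when shaken violently with beads, possibly because its wall withstands the acid. Both cases suggest that immersion alone can leave well-protected material undercounted.

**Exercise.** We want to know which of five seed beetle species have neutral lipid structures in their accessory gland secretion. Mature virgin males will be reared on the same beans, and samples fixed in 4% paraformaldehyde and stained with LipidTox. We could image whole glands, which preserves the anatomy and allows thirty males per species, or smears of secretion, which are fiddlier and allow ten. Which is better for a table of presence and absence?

**Solution.** A whole gland in dye resembles the soaking fungus, with its target wrapped in material that the reagent may not pass. As with the bacteria, success in one species is no guarantee for another. Intact glands are known to exclude lipid dye in some *Drosophila*. In beetles this is only a possibility, but it would put false absences in the table, however many males were used.

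Choose the smears, which bypass the wall without the grinding that might destroy the structures. Include fly secretion known to be positive, to check that structures survive the handling. Any species seen only as a dark whole mount must be listed as unknown. To learn whether its wall is responsible, puncture and restain some glands, where newly stained contents would point to restricted access. Before listing an absence, confirm that exposed secretion is on the slide, that it is negative with both LipidTox and a chemically different dye, and that differential interference contrast reveals no matching structures. LysoTracker Deep Red at 1:100 for an hour is the second dye in flies, but verify it on a positive beetle first.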